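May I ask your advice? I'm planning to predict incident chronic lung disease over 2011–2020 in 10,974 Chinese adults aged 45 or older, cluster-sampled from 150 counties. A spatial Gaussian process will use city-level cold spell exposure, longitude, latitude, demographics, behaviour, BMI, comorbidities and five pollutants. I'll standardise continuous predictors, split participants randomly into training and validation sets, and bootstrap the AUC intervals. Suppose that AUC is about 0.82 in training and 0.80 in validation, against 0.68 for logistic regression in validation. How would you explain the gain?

I'll trace what each step does besides its intended job. Standardising before splitting shares means and variances with the validation set, but with nearly 11,000 people that is negligible. Longitude and latitude describe position, but they also identify each city. Cold spells and pollutants assigned by city reinforce that label. A Gaussian process can use it to learn each place's disease rate, whereas ordinary logistic regression can only fit broad gradients.

The random split then puts the same places on both sides. There are about 73 people per county, so with a 70:30 split, each validation participant has roughly 50 neighbours whose outcomes the model has seen. They share fuel use, occupations, diagnostic access and survey teams. The close agreement between 0.82 and 0.80 therefore doesn't reassure me about new places, and bootstrapping those predictions preserves the overlap.

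Could that be large enough? As a rough estimate, moving from 0.68 to 0.80 takes additional signal with a standard deviation of about one log-odds unit. That requires severalfold differences between local rates, which should be visible in the raw data. It is a lot, but I find it more plausible than curvature in age, BMI or smoking supplying so much. If local rates vary only modestly, I'd check whether exposures were summarised up to each person's diagnosis date, since that would encode the outcome. A fixed exposure window removes that concern.

My likeliest explanation is that much of the gain comes from learning the sampled cities' own incidence. That can help predict for other residents of those cities, but it establishes neither transferable accuracy nor a cold spell effect. I'd hold out whole cities, then geographic blocks, tuning within the training folds and bootstrapping by city. I'd also add a logistic model with city random intercepts. I expect it to close much of the gap under random splitting, and the Gaussian process to fall towards the logistic result in unseen regions.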